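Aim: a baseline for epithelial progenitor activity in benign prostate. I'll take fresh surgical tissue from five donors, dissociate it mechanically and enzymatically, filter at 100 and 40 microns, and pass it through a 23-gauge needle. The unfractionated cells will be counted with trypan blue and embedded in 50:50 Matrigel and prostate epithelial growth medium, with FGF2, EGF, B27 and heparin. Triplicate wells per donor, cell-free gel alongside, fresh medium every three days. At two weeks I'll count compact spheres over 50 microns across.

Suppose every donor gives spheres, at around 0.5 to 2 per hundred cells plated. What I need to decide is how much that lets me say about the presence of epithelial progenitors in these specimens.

Because the cells are unfractionated, I first ask whether something other than epithelium could make the spheres. Surgical tissue retains blood cells, and benign prostate often contains lymphocytes and macrophages. To account for this result, though, they would have to produce compact bodies over 50 microns across from about one in every hundred cells plated. Mature leukocytes do not expand that way in epithelial medium with EGF and FGF2. Blood progenitors are far too rare and lack the cytokines they need here, and their colonies tend to be looser. Stromal cells are more plausible survivors, but in Matrigel they tend to spread or branch. I expect both populations mainly to dilute the frequency.

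I also wonder whether surviving epithelial fragments could round up and pass as growth. The 40 micron filter and needle leave mostly single cells and a few small clusters, and the gel limits later aggregation. A solid 50 micron sphere holds roughly several dozen cells, or around five or six doublings from one founder. A doublet would still have to proliferate considerably to qualify, so small clusters could bias the frequency somewhat without explaining away the activity. The cell-free gel covers the separate possibility of counting matrix artefacts.

With spheres from every donor, I would conclude that all five specimens contain cells with epithelial progenitor activity, in the working sense that they proliferate into spheres under these conditions. I would report a baseline of 0.5 to 2 sphere-forming units per hundred viable unfractionated cells. That is not the progenitor fraction of the intact epithelium, since recovery and plating are incomplete and the denominator includes other lineages. Keratin 5 and p63 staining would confirm the expected basal character, while claims of self-renewal or multipotency would need serial passage and differentiation assays. The planned assay is adequate for the baseline itself.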